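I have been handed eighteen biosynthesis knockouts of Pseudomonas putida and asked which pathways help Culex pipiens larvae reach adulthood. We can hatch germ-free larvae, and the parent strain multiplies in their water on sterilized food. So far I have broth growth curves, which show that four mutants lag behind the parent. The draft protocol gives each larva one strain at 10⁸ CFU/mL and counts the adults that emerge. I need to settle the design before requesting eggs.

The usual approach is to add plenty of bacteria so slow growers get a fair chance, but larvae digest bacteria. At 10⁸ CFU/mL I would be serving a meal made in rich broth, which probably supplies what a mutant cannot make on larval food. An important knockout could look completely normal. I want to start near 10³ CFU/mL, so almost all the biomass is made in the rearing water.

First I will pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with germ-free controls and a known defective mutant if we have one. I will take the lowest dose at which the parent reliably supports development.

Next I will wash overnight cultures and dilute them serially in sterile water. The volume to add is target density times final volume divided by stock density, so 30 mL at 10³ needs 300 µL of a 10⁵ CFU/mL suspension. Plating will verify delivery.

All eighteen mutants get the low dose and equal food rations. This matters most, because screening high and retesting only the hits would never recover a hidden defect. I will run 10⁸ alongside as a rescue comparison.

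The slow growers call for measurement. For every strain I will count CFU in water over time and in washed larvae, including fourth instars. I will record adults, stalled larvae, pupal deaths and development time, then fit adulthood with a binomial mixed model, with random effects for experiment and any shared flask.

Poor development with normal counts suggests a metabolic contribution, which I will confirm by complementation. High-dose rescue would fit compensation by biomass. Poor development with low counts is ambiguous and needs intermediate doses, and a strain that cannot multiply in the water is unsuited to this design.

The evidence behind this is narrow, comes from another host and bacterium, and does not prove the feeding explanation. My pilot and counts must show whether the dose suits Culex.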